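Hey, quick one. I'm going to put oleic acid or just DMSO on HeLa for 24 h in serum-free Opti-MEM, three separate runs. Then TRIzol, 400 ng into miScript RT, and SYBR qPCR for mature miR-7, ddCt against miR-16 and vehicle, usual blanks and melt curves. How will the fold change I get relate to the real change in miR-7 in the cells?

Let's write down what we measure: the fold change in miR-7 divided by the fold change in miR-16. Serum withdrawal and DMSO are shared by both arms, so the main question is whether oleic acid moves miR-16.

It could, since a fatty acid that affects RNA-binding proteins might alter the processing of more than one miRNA. But we're measuring the mature pool, and miR-16 is abundant and generally long-lived, so a partial change in production feeds through slowly over 24 hours. To fake a doubling of miR-7, that pool would have to halve relative to vehicle. A drift of roughly 20% would inflate our answer only 1.25-fold, which matters just for a marginal effect. Since we load 400 ng every time, a halving would also show up as a consistent one-cycle delay in the raw miR-16 Ct.

We might also worry about precursor being counted as mature miR-7, but miScript with HiSpec buffer favours mature miRNAs, and the melt curves help flag longer products.

So we should expect the fold change to track the real change in mature miR-7, in both direction and approximate size. The normalisation is reasonable as planned, and a glance at the raw miR-16 Cts will confirm it.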